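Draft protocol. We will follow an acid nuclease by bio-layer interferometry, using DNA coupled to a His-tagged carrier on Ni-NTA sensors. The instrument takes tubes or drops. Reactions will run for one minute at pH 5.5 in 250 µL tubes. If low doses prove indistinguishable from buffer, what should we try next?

Comments. A reversibly held material faces a large volume. Released molecules disperse in ample liquid, but accumulate and react in confined liquid. Thus slow flow can thin films grafted onto graphite, probably because lingering iodine traps the radicals that build them.

Here, acid may release whole carrier, inflating apparent digestion and burying weak activity. Accumulation could help. With His-tagged protease substrates at this pH, 4 µL drops essentially stop net leaching, probably through rebinding. This conjugate needs checking.

1. Load, then wash for 60 seconds in a tube.
2. Wash for 30 seconds in a fresh 4 µL drop.
3. Replace it with buffer, which should stay level for the full minute. Otherwise, change the capture chemistry.
4. If it does, repeat with 4 µL of nuclease.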